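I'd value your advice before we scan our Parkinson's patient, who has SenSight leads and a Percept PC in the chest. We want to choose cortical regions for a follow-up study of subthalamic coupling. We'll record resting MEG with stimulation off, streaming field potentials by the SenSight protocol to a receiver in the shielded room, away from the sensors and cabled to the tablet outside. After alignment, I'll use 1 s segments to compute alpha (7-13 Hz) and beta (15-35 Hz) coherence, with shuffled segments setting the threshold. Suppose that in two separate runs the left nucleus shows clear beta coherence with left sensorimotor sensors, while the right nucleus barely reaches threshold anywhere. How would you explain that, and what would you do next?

I'd read that as reproducible left subthalamic coupling with sensorimotor cortex, with the weak right result most likely arising in the right lead's recording. Its contact pair may miss the motor part of the nucleus or straddle the source so that the signal cancels, or that side may simply have less beta, since Parkinson's is often asymmetric.

Could the wireless link be masking something at the sensors? Its carrier lies far above 7-35 Hz, so it would need to produce substantial low-frequency noise, for instance through packet timing. But both nuclei are compared with the same MEG recording, and the clear left result shows that cortical beta is getting through. Noise would have to bury the right nucleus's cortical partners while sparing the left sensorimotor sensors in both runs. That is a poor fit, so I'd keep the streaming setup. The left result also tells us that the alignment is good enough.

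Next I'd compare the two field potential spectra for a beta peak and look at the right channel's impedances and raw trace. Then I'd check the contact positions on postoperative imaging, see whether the right side of the body is more affected, and try the other right contact pairs.

For the follow-up, I'd localise the left beta coherence with a beamformer and take that sensorimotor region forward. I'd keep its right counterpart as a candidate, because weak coherence from one contact pair doesn't establish that coupling is absent.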